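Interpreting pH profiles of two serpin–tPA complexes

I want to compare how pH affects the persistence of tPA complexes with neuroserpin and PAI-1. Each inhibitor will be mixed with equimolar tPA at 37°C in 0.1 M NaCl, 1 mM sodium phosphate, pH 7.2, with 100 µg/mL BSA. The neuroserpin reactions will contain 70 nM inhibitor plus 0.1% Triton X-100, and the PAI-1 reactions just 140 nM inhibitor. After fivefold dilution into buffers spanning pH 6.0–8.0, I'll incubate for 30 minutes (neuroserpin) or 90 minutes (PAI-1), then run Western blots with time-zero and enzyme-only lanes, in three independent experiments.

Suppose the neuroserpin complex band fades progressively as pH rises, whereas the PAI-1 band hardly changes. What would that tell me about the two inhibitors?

It would tell you that neuroserpin is a transient, pH-sensitive inhibitor of tPA, holding it longer in mildly acidic conditions, whereas PAI-1 forms a complex that is stable from pH 6.0 to 8.0 over the time you tested.

Both complexes form at pH 7.2 before dilution, so comparing each band with its time-zero lane measures how well the complex persists. That band is a covalent acyl-enzyme, and its loss is most simply explained by hydrolysis of the ester linking the two proteins, releasing tPA and cleaved serpin. Faster loss at higher pH suggests that tPA retains some catalytic function when bound to neuroserpin, with its active-site histidine better able to activate water as it loses its proton. PAI-1 evidently disables the enzyme more thoroughly. If your antibody detects neuroserpin, you should see the slightly smaller cleaved form accumulate as the complex fades.

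Only the neuroserpin reactions contain Triton X-100, so could the detergent account for the contrast? It would have to loosen an otherwise stable complex, and do so increasingly with pH. Triton is a mild, non-ionic detergent that generally leaves soluble proteins folded, and its charge does not change over this range. It is also equally present at every pH, at only 0.02% after dilution if your buffers contain none. Any effect on how much complex initially forms is removed by normalising to time zero. It is therefore a very unlikely explanation for the pattern.

The different incubation times strengthen your interpretation, because PAI-1 had three times as long to break down and still held. The twofold concentration difference matters little, since deacylation of an existing complex is first order. Plot the fraction of complex remaining against pH, stating each incubation time, and you should have a falling curve for neuroserpin beside a nearly flat one for PAI-1.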